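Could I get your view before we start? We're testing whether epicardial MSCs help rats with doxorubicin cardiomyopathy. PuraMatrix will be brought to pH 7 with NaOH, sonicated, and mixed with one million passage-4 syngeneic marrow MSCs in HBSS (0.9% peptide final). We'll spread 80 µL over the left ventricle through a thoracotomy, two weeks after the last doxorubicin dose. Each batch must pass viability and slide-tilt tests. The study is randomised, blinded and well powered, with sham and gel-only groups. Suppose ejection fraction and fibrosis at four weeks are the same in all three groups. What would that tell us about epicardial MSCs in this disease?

Three matching groups could mean that the cells had nothing to offer, or that they never had the chance, so I would look at how well your design separates those possibilities.

Preparation damage is unlikely to be the explanation. You neutralise and sonicate before adding the cells, sparing them both acid and ultrasound, and you check viability. Rejection should also be minor with syngeneic cells. Nor does the timing trouble me much. Doxorubicin injury generally persists or progresses after dosing, while two weeks allows most of the drug to clear. Provided your shams show the expected impairment, there should be room for benefit.

What I cannot dismiss is whether the cells stay on the heart. PuraMatrix assembles when it meets neutral pH and salt, so yours will have largely set before touching tissue, with the mixing breaking up that network. It may recover enough to cling to a slide without gripping a wet surface that beats several times a second and rubs against the lung. These hearts also have no infarct to roughen the epicardium, and an opened pericardium offers little containment. If the gel slides into the chest within hours, your treated animals become practically equivalent to your controls. The gel-only group cannot reveal this, because inert gel and lost gel both resemble sham. Power and blinding cannot help either.

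I would therefore read that result as showing that this formulation, applied this way, did not help, leaving the value of epicardial MSCs unresolved. Detachment is a substantial risk, although I cannot say it will happen.

Before the main study, apply the exact preparation with labelled cells to a few doxorubicin-treated rats, and examine the hearts at one and seven days for coverage and living cells. If a substantial layer persists, proceed, and a null will count fairly against this dose and timing. If it has gone, fix the delivery first.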